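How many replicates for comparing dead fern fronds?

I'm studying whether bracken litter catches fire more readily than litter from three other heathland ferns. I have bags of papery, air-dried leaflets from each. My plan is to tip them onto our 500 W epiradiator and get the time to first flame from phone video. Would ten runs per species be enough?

Best answer: A quick run could make the ferns look equally ignitable even if they differ. Papery fuel touching that disc may light as fast as you release it, and replication cannot recover a delay that short.

Weaken the heating by resting the leaflets on 2-mm wire mesh about 1 cm above the disc. Aim for a thermocouple reading of 370–400 °C at the unloaded mesh, with steady vertical airflow of 0.1 m/s. Load 0.2 g in 2-cm pieces, film, and divide the frames between placement and flame by your frame rate.

Expect a few seconds if ferns behave like grasses. These are grass settings with limited support, so test your own extremes. The thinnest, driest litter should sit unlit for many frames, well beyond the time spent loading. If it doesn't, raise the mesh. The coarsest, dampest should still flame, so lower the mesh if it only smoulders. Then fix the height and choose replication from that pilot's variance. Include oven-dried portions too, since moisture can masquerade as a species difference.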